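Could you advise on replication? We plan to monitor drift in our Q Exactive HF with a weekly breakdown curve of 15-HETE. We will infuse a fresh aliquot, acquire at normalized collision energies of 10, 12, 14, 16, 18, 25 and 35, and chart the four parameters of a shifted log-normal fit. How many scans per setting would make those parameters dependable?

Before counting scans, count the different conditions they will cover. Most of your levels sit together at one extreme of the control. Where an apparatus answers several commands identically, those levels collapse into one, and repetition cannot supply the missing information about shape.

Your first five settings may collapse in this way, leaving three energies to determine four parameters. Many curves would fit equally well, so the parameters could wander from week to week and signal drift in a stable instrument.

This is a real prospect, because lipid mediators on the HF frequently give a constant spectrum below about NCE 18. A lower bound on applied energy is one proposed reason.

Use the first session to compare replicates at 10, 18 and 20. A difference between 10 and 18 calls for lower points, while agreement among all three means that the edge is higher. If it lies near 18, adopt 10, 18, 20, 22, 24, 27, 32 and 40, which gives seven distinct energies. About 15 to 20 scans each is then a sensible start. Chart the reading at 10 separately, and track the fitted curve only above the edge.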